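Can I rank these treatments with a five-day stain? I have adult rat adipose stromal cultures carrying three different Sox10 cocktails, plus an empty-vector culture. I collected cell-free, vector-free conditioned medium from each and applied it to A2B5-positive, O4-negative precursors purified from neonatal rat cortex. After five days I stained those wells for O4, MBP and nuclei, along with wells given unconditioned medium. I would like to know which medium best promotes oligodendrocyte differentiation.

Go ahead with O4 and MBP at five days. Calculate 100 × positive cells / intact nuclei for each marker, using the same thresholds throughout. Compare each treatment with the empty-vector conditioned medium and the unconditioned medium across independent preparations. Report total cell numbers too, since survival and division can shift percentages.

These stains become misleading when the cells being scored are themselves adipose stromal cells expressing introduced Sox10. That factor gives them O4 and makes them proliferate without full conversion, and they have some MBP from the outset. Ranking cocktails in those cells calls for myelin-associated glycoprotein plus a small, branched shape, no sooner than three to four weeks.

Your stained cells came from cortex and received only medium. They already belong to the oligodendrocyte lineage and have no Sox10 transgene forcing O4 expression. In them, gaining O4 and then MBP reflects ordinary differentiation, which takes days. Read O4 as the earlier step and MBP as the more mature one, and rank your media from the plates you have.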